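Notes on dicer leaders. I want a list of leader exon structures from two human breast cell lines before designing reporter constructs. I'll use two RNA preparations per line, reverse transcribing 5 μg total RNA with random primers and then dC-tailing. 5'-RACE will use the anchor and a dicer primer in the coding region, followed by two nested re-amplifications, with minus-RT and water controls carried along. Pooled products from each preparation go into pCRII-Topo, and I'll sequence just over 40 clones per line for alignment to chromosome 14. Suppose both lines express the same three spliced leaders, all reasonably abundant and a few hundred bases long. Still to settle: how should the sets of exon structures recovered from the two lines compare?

The two lines should give the same set of three leader exon structures, each represented by several clones. Clone counts will probably differ, and some 5' ends will vary because of start-site scatter or incomplete reverse transcription.

Sampling is deep enough. A leader making up 20% of the products has roughly a 1 in 10,000 chance of being missed in 40 clones, and even at 10% the chance is only about 1.5%. All three are abundant and short enough to copy and clone readily, so amplification bias is unlikely to remove one. It can shift their proportions, so counts will not be treated as expression levels.

Could three rounds of PCR invent an extra leader? Mispriming, internal deletions or template switching may yield an occasional odd clone. To enter the list, though, it would have to align to chromosome 14 as ordered exons joined at proper splice sites and recur in independent RNA preparations. Random artefacts are very unlikely to do both. Truncated products will read as shorter copies of an existing structure, and switching within shared downstream sequence simply regenerates an existing leader. The minus-RT and water controls cover genomic DNA and carry-over. Nested amplification therefore should not change the list.

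Group the clones by splice junctions, and take the three shared structures forward for reporter design, using the longest well-supported 5' end for each.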